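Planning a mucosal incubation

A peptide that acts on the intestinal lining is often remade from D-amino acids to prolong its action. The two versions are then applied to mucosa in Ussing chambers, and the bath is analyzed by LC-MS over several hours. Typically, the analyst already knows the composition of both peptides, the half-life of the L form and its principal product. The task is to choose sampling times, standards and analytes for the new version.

The terminal residues govern these choices. Although D-substitution usually hinders proteolysis, it cannot alter glycine, which has no stereocenter. An unblocked terminal glycine may thus be removed regardless of adjacent D-residues, and an assay designed around near-complete survival can miss the remaining parent.

For such peptides, take twice the L half-life as a working value, h, and calculate the surviving fraction as 2^(−t/h). An L half-life of 45 minutes, for instance, predicts that only a quarter of the D form remains at three hours. Repeat the calculation with h halved and doubled, and calibrate from about 1% of the dose to above 100%. Include products shortened at each end and at both, because substitution can change which one predominates.

The evidence for this multiplier is limited, and experience varies among laboratories. It should be tested by sampling several times within two predicted half-lives and confirming that fragments accumulate. A linear plot of ln(concentration) against time gives h = −0.693/slope. The multiplier does not apply to capped or cyclic peptides, or those ending in D-residues on both sides.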